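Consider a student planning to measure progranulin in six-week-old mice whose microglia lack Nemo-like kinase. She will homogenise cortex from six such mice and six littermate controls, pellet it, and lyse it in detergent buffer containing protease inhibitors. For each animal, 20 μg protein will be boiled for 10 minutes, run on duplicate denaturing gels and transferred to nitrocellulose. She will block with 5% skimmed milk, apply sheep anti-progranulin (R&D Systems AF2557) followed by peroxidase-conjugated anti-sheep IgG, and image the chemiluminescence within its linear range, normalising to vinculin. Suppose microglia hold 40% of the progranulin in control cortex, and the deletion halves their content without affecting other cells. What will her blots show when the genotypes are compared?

The lysate pools every cortical cell type, so I need to weight the change by the microglial share. Other cells still contribute 60 units out of the original 100, while microglia fall from 40 to 20. That leaves 80. Total protein and vinculin should barely change, so normalisation preserves that ratio.

Could the antibody be measuring something else? AF2557 is a well-established antibody against mouse progranulin, and the gel separates the glycosylated full-length protein, at roughly 70 to 90 kDa, from most potential cross-reactants. An unrelated protein would have to migrate at the same position and match progranulin's signal just to shrink the decrease to 10%. Nothing here suggests that, although progranulin-null lysate would confirm the band if she has some.

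I also consider that anti-sheep IgG can recognise bovine IgG in milk. That would mainly raise background across the membrane, which local subtraction handles unless it is severe, and it would not create a difference between genotypes.

I expect the same progranulin band in both groups, with the vinculin-normalised signal in mutants averaging about 80% of control. That 20% decrease will look subtle, and individual animals may overlap. If variation between animals is roughly 10 to 15%, six per group gives a standard error on the difference of about 6 to 9 percentage points, so it is detectable but could narrowly miss significance. The blot alone will not show which cells lost the protein.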